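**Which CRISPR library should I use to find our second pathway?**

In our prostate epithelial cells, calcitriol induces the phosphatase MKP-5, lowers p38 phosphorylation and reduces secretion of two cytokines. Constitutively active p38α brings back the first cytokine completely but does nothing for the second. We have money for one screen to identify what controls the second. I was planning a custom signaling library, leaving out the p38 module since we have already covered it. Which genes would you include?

**Best answer**

A rescue speaks only for the isoform you put back. MKP-5 also inactivates p38β, which your construct did not replace. If p38β maintains the second cytokine, you would get exactly this result, and your library would omit the gene you want.

Before ordering, establish which p38 isoforms are present and suppressed by calcitriol. Silence them individually, verify that their relatives are untouched, and assay both cytokines together. Try combinations if nothing moves. Also test two unrelated inhibitors without calcitriol, checking their coverage, since many p38 inhibitors miss γ and δ.

Next, silence the vitamin D receptor and MKP-5 in turn during treatment. A blunted response puts the cytokine downstream of them, though MKP-5 acts on JNK too.

Should everything point to p38β, it becomes your likely mediator, and a rescue with active p38β may save you the screen. An outside search makes sense if confirmed blockade of the whole family leaves the cytokine unchanged, or if replacing every affected isoform fails. If you must order now, keep the p38 genes in.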